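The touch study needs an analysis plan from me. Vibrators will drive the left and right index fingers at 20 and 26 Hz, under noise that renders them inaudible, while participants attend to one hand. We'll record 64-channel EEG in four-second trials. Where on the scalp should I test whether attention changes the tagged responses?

People will ask whether participants could listen to the vibrators, but the masking takes care of that.

What bothers me is that I can predict where the signal lives more confidently than where it changes. Those places need not coincide unless its outline stays constant. If attention enlarges the responding area, the strongest electrodes opposite each hand might register little, and I'd wrongly call the response indifferent to attention.

Vision gives me grounds for caution. Lateralized flicker can yield a contralateral peak with an ipsilateral attention effect, which peak selection can miss even with conditions pooled. Enlargement is only a proposed explanation, and I don't know that touch behaves alike.

I'll therefore enter all 64 channels into a cluster-based permutation test of attended minus unattended power for each finger. I'll link neighbours across the midline, form clusters at p < .05, randomly sign-flip participants' whole maps at least 1,000 times, and correct for both tags. Plotting the difference beside the two condition maps should show whether it follows the response or sits elsewhere.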